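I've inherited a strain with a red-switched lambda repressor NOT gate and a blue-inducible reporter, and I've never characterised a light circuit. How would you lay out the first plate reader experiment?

I'd start with a simple endpoint experiment comparing dark, red, blue and both colours together. Grow the cells under LEDs in a shaking incubator and use the reader only for measuring.

1. Check the plasmid maps to see what the gate controls, and note when its repressor (cI) is high, which is whenever its output is off. If the blue system also uses lambda repressor, as pDawn does, expect crosstalk, because repressor from either circuit will act on both.
2. Grow three colonies overnight in foil with antibiotics. Include a strain without a reporter for autofluorescence and, if available, a constitutive reporter and each circuit alone.
3. Under dim green light, dilute 1:100 into M9 with glucose and casamino acids, which fluoresces much less than LB. Add thiamine, and check whether your red sensor needs a chromophore supplied.
4. Fill four identical black, clear-bottomed plates, one per condition, with 150 µL per well. Run each culture in triplicate, include medium blanks, and fill the outer wells with water to limit evaporation.
5. Illuminate at about 660 nm for red (assuming a bacteriophytochrome) and 470 nm for blue, starting near 100 µW/cm² measured at plate height. Shield the plates from each other and check that the LEDs don't warm them.
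6. Shake at 37 °C, or the previous owner's temperature, and read OD600 and fluorescence at about six hours and again the next morning. Use one fixed gain that keeps the brightest wells on scale.
7. Subtract the blanks, divide fluorescence by OD, and subtract the value for the strain without a reporter. Report the lit and dark values alongside their ratio.

Blue should raise the reporter, and comparing blue alone with both colours shows whether the gate affects it. High cI can sometimes lower a reporter with no designed cI target, so a dip with the gate's output off suggests the repressor, while a dip with it on suggests burden. If you see either, repeat with the same red sensor lacking the gate. Red sensors can also respond to blue, which the red-only strain will reveal.

Once switching works, try an intensity series over two or three orders of magnitude. For time courses, use a separate plate per time point, since the reader's excitation light can trigger the sensors.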